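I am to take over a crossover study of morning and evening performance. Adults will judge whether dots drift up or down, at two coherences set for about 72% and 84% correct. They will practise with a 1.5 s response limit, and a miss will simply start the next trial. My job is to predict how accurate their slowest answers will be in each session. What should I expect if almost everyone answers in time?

I should allow for accuracy near 50% at the limit, at both coherences, and measure it before assuming a plateau. With a short, practised deadline, estimated accuracy can fall that far while unpenalized misses stay rare. Chopping an unhurried response distribution at 1.5 s would then make my prediction too high. People might settle for less evidence as time passes, or they might guess at the last moment. A low miss count would not show that they ignored the clock.

Labs differ on this result, so I need our own curves. For each session and coherence, I will count misses and plot accuracy against response time with confidence intervals. I can estimate each person's endpoint with a two-segment logistic fit, keeping the first slope nonnegative and trying breakpoints every 10 ms up to 1 s. That endpoint is partly extrapolated, so I will check whether the same fit falsely reaches chance on simulated fixed-bound data.

If late answers are too scarce to separate a plateau from a fall, I will compare sessions on ordinary accuracy and response time and claim no endpoint.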